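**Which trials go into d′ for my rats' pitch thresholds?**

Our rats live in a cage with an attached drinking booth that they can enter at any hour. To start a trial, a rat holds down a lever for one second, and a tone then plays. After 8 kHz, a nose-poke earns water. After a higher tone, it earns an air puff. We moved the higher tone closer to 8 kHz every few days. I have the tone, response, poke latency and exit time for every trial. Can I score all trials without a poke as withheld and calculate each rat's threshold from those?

**Best answer**

Yes, use all the trials.

That scoring causes trouble when merely entering the booth triggers the tone. Animals often dart in and out with no apparent interest in drinking, and those visits get counted as withholding on both tones. This compresses d′ and raises the threshold, so in such setups it is worth looking for a peak of very brief visits to exclude.

Your rats, however, have to hold a lever before they hear anything. A rat that is just passing through never generates a trial. One that presses, listens and leaves quickly may well be avoiding the puff, and a duration cutoff would throw away that decision. The standard analysis is the right one:

1. Group the trials by rat and frequency difference. Take safe and punished trials from the same days, because willingness to poke changes during testing.
2. Calculate the hit rate as H = (punished trials without a poke + 0.5)/(punished trials + 1). Calculate the false-alarm rate F in the same way from safe trials. The added constants prevent infinite scores.
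3. Compute d′ = z(H) − z(F), where z is the inverse normal cumulative distribution.
4. Plot d′ against frequency difference for each rat and interpolate to find where it crosses 1. That difference is the threshold.
5. Track the criterion, −[z(H) + z(F)]/2. Animals tend to withhold more as the tones converge, which makes this value more negative.
6. Compare poke latencies between tones. Slower pokes after the punished tone suggest discrimination that a poke-or-no-poke score misses.
7. After the hardest difference, retest an easy one. Recovery shows that the rats were still following the task.

Mention the lever requirement in your methods so that readers can see why every trial counted.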